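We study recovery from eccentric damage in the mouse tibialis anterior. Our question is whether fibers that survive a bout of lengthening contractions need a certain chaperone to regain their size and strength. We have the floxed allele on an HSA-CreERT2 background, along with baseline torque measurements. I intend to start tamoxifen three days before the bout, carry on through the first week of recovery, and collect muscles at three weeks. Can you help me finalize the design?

Move the whole induction earlier. Damage recruits satellite cells, and their descendants activate the skeletal actin promoter during differentiation. With tamoxifen present, they and the fibers they build may also lose the chaperone, so failed regeneration could look like weakness in surviving fibers.

Inject daily on days −18 through −14, damage the muscle on day 0, and never redose. Allow a longer gap if the chaperone turns over slowly. Establish knockout efficiency, e, in undamaged muscle.

Repair will bring in intact alleles, so map the returning transcript by in situ hybridization. The intact fraction of myonuclei is roughly 1 − e × N0/N1, with N0 and N1 being nuclei per fiber in control and recovering muscle. Treat this as a minimum wherever damaged nuclei were replaced. Normal recovery with substantial re-expression leaves your question open. Add a day 7 collection for embryonic myosin to distinguish new fibers from survivors.

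This concern rests on indirect evidence from overload, and findings vary among laboratories. Check your model by genotyping sorted myogenic cells, differentiating ones included, on days 3–7. Extend the washout if tamoxifen-dependent recombination appears.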